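Dear colleague,

Anyone studying the protein LC3B would naturally assume that its fast gel band is the form attached to lipid. Yet in purified reactions a soluble precursor can run alongside it, so even a reaction that attaches nothing may look productive.

Spectroscopists likewise read a certain brain signal as myo-inositol. In the lower spinal cord of mice, glycine resonates almost on top of it and probably supplies most of the peak. Both groups risk naming a signal from its address alone. Now to your plan.

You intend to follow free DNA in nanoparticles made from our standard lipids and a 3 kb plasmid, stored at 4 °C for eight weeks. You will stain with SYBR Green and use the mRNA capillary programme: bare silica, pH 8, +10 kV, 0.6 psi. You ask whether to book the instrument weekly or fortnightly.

You too would be naming a signal by where it falls, and whatever else falls there would be included. Your stained particles are the precursor or the glycine: they co-migrate with free plasmid, though free mRNA separates. You would overestimate free DNA from the first day, and could mistake changes in particle staining for leakage. Neither schedule would rescue that, and the early time points can't be revisited.

Book a setup day before storage begins. Suppress electroosmotic flow with a one-minute rinse of dynamic neutral coating, then run at −10 kV and 0.6 psi. Free plasmid comes out well before the particles; check that spiking enlarges that peak proportionally. Use these conditions with plasmid standards at every visit, starting weekly and moving to fortnightly if free DNA changes slowly.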